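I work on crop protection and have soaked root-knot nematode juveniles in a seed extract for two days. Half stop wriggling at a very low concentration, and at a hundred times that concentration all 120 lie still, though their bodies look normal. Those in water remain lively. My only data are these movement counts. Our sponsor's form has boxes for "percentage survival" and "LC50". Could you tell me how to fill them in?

Write "not determined" in both boxes, and add that 0 of 120 moved at the top dose. Paralysed worms can remain alive, so neither total stillness nor a low effective concentration tells you how many died. Report your curve as motility inhibition. Then repeat the exposure and finish with a live/dead stain, first checking it on healthy and heat-killed juveniles, because nematode cuticles can exclude dyes. Calculate survival as 100 × viable / examined. Call the extract nematicidal only if that independent test confirms death.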